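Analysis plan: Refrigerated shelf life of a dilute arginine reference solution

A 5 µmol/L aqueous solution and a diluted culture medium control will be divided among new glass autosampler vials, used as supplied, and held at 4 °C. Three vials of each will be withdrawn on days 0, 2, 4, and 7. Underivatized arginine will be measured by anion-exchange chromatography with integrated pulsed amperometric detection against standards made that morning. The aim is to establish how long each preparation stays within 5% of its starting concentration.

Each reading arises from everything that reaches the electrode at arginine's retention time. Arginine is barely retained, and unwashed glass gives a peak at nearly the same position, probably from material released by the surface. It adds roughly half a µmol/L of apparent arginine at first and two to three after a refrigerated week. Fresh standards lack this growth, so a simple comparison with day 0 could make a stable solution fail or conceal a real loss. We will amend the design as follows.

1. Samples, standards, and blanks will be held in polypropylene, which may give a slight, stable negative signal.
2. Any glass that must be used will be soaked in detergent for 12 hours, rinsed thoroughly with pure water, and dried at 80 °C. Washing clears fresh blanks, but its protection during storage is unproven.
3. Pure water will be stored in every vial type and injected on each withdrawal day. This is the decisive control, because the substance is unidentified and the sizes above are poorly established across suppliers.
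4. Each blank peak will be converted to apparent arginine, b. Percentage bias will be estimated as 100 × b/C, where C is the true concentration in the vial. Bias below 5% requires C above 20b, so at 5 µmol/L, b must remain under 0.25 µmol/L.
5. Standards will be rerun each day to follow electrode aging, with samples kept within a verified range such as 1.5–30 µmol/L and a quadratic fit.
6. The medium will be run alone and spiked at three levels, with a target recovery of 90–110%. Its peak will be checked by an independent separation, since matching retention times cannot exclude co-elution.

Shelf life will be assigned only in containers whose stored blanks pass. A decline will be attributed to adsorption or degradation only after those blanks have been examined.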